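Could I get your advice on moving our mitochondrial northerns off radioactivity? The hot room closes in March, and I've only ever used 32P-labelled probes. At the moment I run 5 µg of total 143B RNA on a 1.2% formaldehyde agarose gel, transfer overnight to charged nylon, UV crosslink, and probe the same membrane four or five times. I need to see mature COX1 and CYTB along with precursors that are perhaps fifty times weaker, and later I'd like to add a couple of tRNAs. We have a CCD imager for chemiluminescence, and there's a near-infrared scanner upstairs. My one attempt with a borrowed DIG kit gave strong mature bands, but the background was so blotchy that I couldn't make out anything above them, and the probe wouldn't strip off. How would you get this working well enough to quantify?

I'd use the near-infrared scanner with directly labelled DNA oligos, which are strand-specific, strip readily and give a wide linear range without antibody blotches. Keep your gel and transfer, but scan a scrap of your nylon for background, and omit ethidium and bromophenol blue from sample lanes.

Start with five antisense 40-mers per mRNA, carrying an 800 nm dye. Hybridise overnight in the dark at 42°C in ULTRAhyb-Oligo, at about 1 nM each. Wash twice for 20 minutes in 2× SSC, 0.5% SDS at 42°C. Probe weak targets first, strip in 0.1× SSC, 1% SDS at 80 to 90°C, and rescan to check. Never let a probed membrane dry, as that fixes the probe. For tRNAs, use one oligo each and an electroblotted 10% urea polyacrylamide gel.

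If precursors are too faint, add oligos and load 10 µg. Failing that, DIG is more sensitive. Your blotches were probably antibody aggregates or drying, so spin the antibody for five minutes, dilute it 1:20,000 and use generous volumes. PCR-labelled probes strip more easily than riboprobes, although they detect both strands.

Before March, run a twofold RNA dilution series down to 1/64 alongside 32P. If the mature band stays linear to the bottom, you should have the range to quantify your precursors.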